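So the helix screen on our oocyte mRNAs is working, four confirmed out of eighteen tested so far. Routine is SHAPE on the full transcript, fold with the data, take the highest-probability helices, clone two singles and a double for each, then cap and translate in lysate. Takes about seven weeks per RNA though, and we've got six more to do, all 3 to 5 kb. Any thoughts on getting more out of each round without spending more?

I'd stop making all three mutants up front. Screen one disruptive mutant per helix, then make the other single and the double only for those that change translation. If a third pass, eighteen helices take thirty constructs instead of fifty-four. Mutate the strand least likely to carry a coding change or regulatory motif.

To keep that second step from adding weeks, skip cloning for the screen. Make templates by high-fidelity overlap PCR, with the T7 promoter and any poly(A) tail on the primers, and transcribe directly. Try it first on a confirmed helix, with wild type made the same way, and keep sequenced clones for final rescues.

Probe all six remaining RNAs now in one sequencing run, so the later stages can overlap. When ranking helices, add conservation, low Shannon entropy and position in the UTRs or near the start codon, since pairing probability predicts existence rather than function. See what distinguishes your four hits, though that's only a hint at these numbers.

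For long-range helices, fold both with and without SHAPE, with no distance limit, since the restraints can hide pairings that form transiently or need proteins. Rank shared, SHAPE-only and thermodynamics-only candidates separately and give each group some existing slots, even where a strand is reactive or paired locally. The extra yield is uncertain, so track hits by group.

If most of your fourteen misses had no effect, staging the mutants should save plenty. If most changed translation but failed to rescue, gentler mutations checked for misfolding will help more. Either way, keep RNA input below saturation and use one lysate batch, so modest effects aren't lost.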